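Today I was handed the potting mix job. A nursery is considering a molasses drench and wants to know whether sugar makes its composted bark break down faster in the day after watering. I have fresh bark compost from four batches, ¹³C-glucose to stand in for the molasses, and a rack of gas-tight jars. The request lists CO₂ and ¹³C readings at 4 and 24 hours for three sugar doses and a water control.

Suppose bark-derived CO₂ drops. I couldn't call that slower breakdown, because the microbes might burn sugar while digesting compost for nitrogen. I need gross nitrogen mineralisation too, and uptake would hide it from a simple ammonium test. That means ¹⁵N pool dilution.

I'll match every gas jar with three equally moist jars that also get a small, well-mixed ¹⁵NH₄Cl spike (3 mg N per kg, 99 atom%). At 0, 4 and 24 hours, I'll shake 10 g with 50 mL of 1 M KCl for an hour, filter, and diffuse onto acid traps with MgO for three days.

From ammonium-N per kg (M) and ¹⁵N atom% excess (E), my rate is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), or (M/t) × ln(E₀/Eₜ) if M doesn't move. From atom% ¹³C (A), bark CO₂ is total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

I'll subtract controls from both. Matching directions would support a verdict. Less CO₂ with more mineralisation means decoupling, with faster breakdown possible but unproven.

The evidence is thin and comes from forest soil, so I'll pilot the strongest dose, checking for a response and measurable ammonium.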